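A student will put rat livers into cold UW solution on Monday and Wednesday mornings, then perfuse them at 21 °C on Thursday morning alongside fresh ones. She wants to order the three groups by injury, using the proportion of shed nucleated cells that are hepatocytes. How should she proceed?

Question 1: Why shouldn't she rely on the opening flush?

Answer: It reverses the stored groups. Monday's badly injured livers will read roughly eightfold below Wednesday's.

Question 2: What should she collect?

Answer: She should divert 100 ml, then sample 400 ml of oxygenated, supplemented Williams Medium E after 3 hours of portal recirculation, reaching 5 mmHg over 30 minutes without exceeding 25 ml/min.

Question 3: What should she report?

Answer: She should give absolute counts and rank groups by recirculated proportion, which rises from fresh to Wednesday's to Monday's.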